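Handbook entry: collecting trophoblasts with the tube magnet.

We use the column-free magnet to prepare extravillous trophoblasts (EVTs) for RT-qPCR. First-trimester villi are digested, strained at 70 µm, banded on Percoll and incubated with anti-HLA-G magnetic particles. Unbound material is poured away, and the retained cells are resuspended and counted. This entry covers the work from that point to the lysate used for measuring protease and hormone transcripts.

1. Put the suspension on ice without adding lysis buffer. Pieces of syncytiotrophoblast are weakly HLA-G-positive, so a tube magnet may retain them too, even over repeated rounds.
2. Stain a little with Hoechst and score several hundred objects microscopically. EVTs are small and have one nucleus, whereas syncytial pieces span about 25–80 µm and have many. Carryover is poorly documented for this format, so your count is the guide.
3. Separate the two by size with a micropipette in a thinly filled dish. This step matters most, because even a few RNA-rich pieces inflate hormone transcripts. Keep some as a comparison sample.
4. If picking is impractical, try a mesh of about 20 µm and measure EVT recovery. A 40 µm mesh lets the smaller pieces through.
5. Rescore, aiming for no pieces in 600 objects, then wash in cold PBS and lyse promptly. Nothing can be separated afterward.
6. Include HLA-G, MMP2 and CGB on the plate. Clean EVTs express the first two strongly and much less CGB than the comparison sample.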